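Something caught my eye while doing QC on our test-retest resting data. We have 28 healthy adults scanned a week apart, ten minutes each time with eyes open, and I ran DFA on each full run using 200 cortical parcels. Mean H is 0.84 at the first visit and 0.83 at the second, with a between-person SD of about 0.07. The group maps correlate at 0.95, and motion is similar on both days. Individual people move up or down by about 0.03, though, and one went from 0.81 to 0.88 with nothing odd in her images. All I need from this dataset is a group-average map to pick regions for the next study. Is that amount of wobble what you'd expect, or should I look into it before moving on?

That wobble is what I'd expect, and you can move on. DFA on ten minutes of data has sampling error, and arousal varies from day to day. Changes of about 0.03 against a between-person SD of 0.07 imply good reliability, roughly 0.85 to 0.9. One shift of 0.07 among 28 people is unremarkable, so with clean images I'd keep her in.

For your purpose, what matters is that the group maps correlate at 0.95. Average each person's two visits, then average across people and pick your regions from that map. Parcels near your cutoff will swap ranks by chance, so settle close calls by favouring those that rank well at both visits and suit the next study's question.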